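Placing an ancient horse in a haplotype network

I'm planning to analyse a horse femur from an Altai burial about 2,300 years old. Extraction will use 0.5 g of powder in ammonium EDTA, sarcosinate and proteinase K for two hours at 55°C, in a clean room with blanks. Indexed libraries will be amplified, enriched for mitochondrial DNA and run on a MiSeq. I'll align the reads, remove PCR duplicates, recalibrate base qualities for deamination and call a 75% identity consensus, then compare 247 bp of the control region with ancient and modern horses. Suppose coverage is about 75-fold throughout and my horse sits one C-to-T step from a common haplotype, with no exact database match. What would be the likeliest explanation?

Most likely your horse carried a real haplotype, one mutation away from the common one, that is not represented in your comparison set.

A C-to-T change in ancient DNA naturally raises the question of cytosine deamination. To enter your consensus, though, damage would have to affect the same position in at least three quarters of the reads. With PCR duplicates removed, 75-fold coverage represents roughly 75 independent molecules, so about 56 would need the same lesion. Deamination is concentrated at fragment ends and typically affects only a few percent of interior cytosines, and any given site falls at different positions in different fragments. It also appears as C-to-T in reference orientation only in molecules from the strand carrying that cytosine. Damage should therefore produce a small minority of T reads, which your quality recalibration further discounts. It is not a credible source of this consensus call.

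A real difference, by contrast, is unremarkable. The horse control region is highly variable, most of its substitutions are transitions, and common haplotypes are usually surrounded by rare one-step relatives. Ancient horse diversity is also incompletely sampled, and some lineages have since disappeared.

Place the horse on its own node, one step from the common haplotype, and report it as a closely related maternal lineage with no exact match across these 247 bp.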